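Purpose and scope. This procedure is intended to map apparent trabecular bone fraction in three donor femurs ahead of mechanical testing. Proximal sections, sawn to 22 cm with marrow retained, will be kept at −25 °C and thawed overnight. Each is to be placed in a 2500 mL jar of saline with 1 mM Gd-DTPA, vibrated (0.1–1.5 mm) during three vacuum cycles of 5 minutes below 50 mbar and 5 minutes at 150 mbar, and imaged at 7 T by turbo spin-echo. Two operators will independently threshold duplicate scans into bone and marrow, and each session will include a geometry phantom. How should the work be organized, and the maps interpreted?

We are calling anything dark bone, so let's follow what else could darken a voxel. Sawing admits air, and freezing and thawing can release gas. To bias bone fraction materially, bubbles and their halos would need to occupy roughly a percent or more of a region. Below 50 mbar, however, they expand twentyfold or more, vibration loosens them, and cycling under saline replaces them with liquid. Spin-echo also refocuses much of the dephasing around any survivors. We should expect occasional spots near the cut, too few to dominate the maps.

Next come the bath and marrow. Saline keeps the tissue wet, and at 1 mM the chelated gadolinium mainly shortens T1, keeping fluid-filled spaces bright without appreciably attacking mineral. One freeze and brief vibration should leave trabeculae intact. Marrow fat does shift by about 1 kHz at 7 T, and it gives less signal when cold, so we want a high readout bandwidth and a fully thawed core. The remaining shift and partial-volume blur can thicken trabeculae, which is why we call the fraction apparent. Neither the phantom nor operator agreement removes that bias.

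We can proceed as planned. We thaw to a consistent room temperature, degas fully submerged while staying above water's boiling pressure of roughly 25 mbar, and keep each femur immersed and secured through both scans. Operators use the same threshold rule and exclude the cut margin and any obvious round voids. We then read the maps as regional apparent bone fraction, suitable for comparison with the mechanical results, and keep the bones hydrated until testing.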